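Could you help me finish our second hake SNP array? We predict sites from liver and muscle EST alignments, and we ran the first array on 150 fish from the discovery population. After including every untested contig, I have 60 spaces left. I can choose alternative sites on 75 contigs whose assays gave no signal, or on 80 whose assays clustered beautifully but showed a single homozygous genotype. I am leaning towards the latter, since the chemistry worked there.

Give all 60 spaces to the no-signal contigs, choosing sites whose oligos avoid the earlier binding positions. Those failures probably arose from something local, such as an intron, so a new site should do about as well as one on an untested contig. A single genotype instead suggests erroneous reads or a rare haplotype, which may also explain that contig's remaining predictions. Expect roughly 1.5 times as many usable markers by switching. That ratio rests on limited evidence, so pilot both groups if you need to confirm it in hake.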